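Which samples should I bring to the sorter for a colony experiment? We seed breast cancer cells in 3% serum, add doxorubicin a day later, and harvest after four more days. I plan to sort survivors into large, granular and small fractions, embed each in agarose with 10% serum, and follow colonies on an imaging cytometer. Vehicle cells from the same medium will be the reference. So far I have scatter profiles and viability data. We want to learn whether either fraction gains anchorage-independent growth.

Colony counts can depend on the serum that cells had before harvest. Around five days in 3% can leave a capable line making almost no colonies, even in a gel containing 10%. Both fractions could thus beat your reference without gaining anything new. Bring full-serum vehicle cells as well, but keep the matched vehicle, since a full-serum reference alone could hide the drug's effect.

1. Pilot untreated cells after five days in 3% and 10%, and use the counts to set density and imaging. The evidence comes from a single line, with no known threshold or duration. If your counts agree, matched controls suffice.

2. Otherwise, prepare vehicle and doxorubicin cultures at both levels. Fix serum from seeding, and match attachment and recovery periods, because time in full serum might shift the baseline.

3. Harvest everything identically into 10% serum and pass the controls through the sorter too. Make sure your gates retain the largest single cells, which can do well in agar despite growing poorly on plastic.

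4. Count each sample three times and plate equal viable numbers in triplicate. For 96-well plates, start with 5,000 cells in 100 µL of 0.35% low-melting agarose over 50 µL of 1% agarose, both with 10% serum.

5. Score at 10 to 20 days. Divide colonies by viable cells plated, then subtract the serum-matched vehicle efficiency from that of each fraction. Avoid fold changes near zero.

6. Inspect the full-serum vehicle wells before interpreting the fractions. If they grow and viable 3% controls do not, the assay works and preculture lowered the baseline. If neither grows, check viability, the gel, and the line's competence.

A fraction that exceeds only the 3% control shows increased growth under that condition, possibly through preservation or restoration of an existing ability. One that exceeds its control at both serum levels supports a broader gain.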